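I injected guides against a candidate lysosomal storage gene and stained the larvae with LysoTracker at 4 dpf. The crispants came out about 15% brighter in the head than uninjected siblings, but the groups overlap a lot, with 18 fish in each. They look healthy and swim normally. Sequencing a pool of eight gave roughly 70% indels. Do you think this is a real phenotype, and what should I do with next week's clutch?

It could be real, but I wouldn't call it yet. Injection alone can produce a 15% difference, because LysoTracker also lights up dying cells and the microglia clearing them. Equally, 70% indels may leave only a quarter to a third of cells with two frameshifts, diluting a true effect. Healthy swimming is common in young storage mutants.

Next week, inject three guides together as Cas9 RNP at the one-cell stage, and compare with siblings given the same dose of control guides. If eggs allow, add an independent guide set. Aim for 30 to 40 fish per group, staining at 4 dpf and, if your approval covers it, at 6 or 7 dpf, since storage usually builds.

Keep staining and imaging times matched, alternate between groups, and score blind. Measure puncta size and number in a fixed brain region, because whole-head brightness can bury a strong change in one cell type. Then sequence some larvae individually to check editing.

If the difference grows with age and appears with both guide sets, I'd believe it. If injected controls are equally bright, it was injection stress. Raise some spare crispants now, so that a stable line can settle an ambiguous result.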